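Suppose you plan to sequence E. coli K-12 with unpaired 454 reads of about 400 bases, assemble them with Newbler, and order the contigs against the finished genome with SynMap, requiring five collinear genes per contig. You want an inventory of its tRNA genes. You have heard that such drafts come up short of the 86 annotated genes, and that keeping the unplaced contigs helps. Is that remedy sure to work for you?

**1. How large is the shortfall, and will keeping every contig cure it?**

The ordered draft shows about 46 genes, from 10-fold to about 50-fold coverage. Nearly all the absent ones belong to tandem tRNA clusters and rRNA operons at contig breaks, most likely because the reads are too short to bridge those repeats. Keeping unplaced contigs is the right first move, but it is no guarantee. It could rescue collapsed copies dropped during ordering, whereas genes that never entered a contig would stay missing.

**2. How do you find out what it gains you?**

Run one tRNA predictor, with identical settings, on the reference, all contigs and the ordered sequence. Align the draft to the reference and tally by locus. Genes present only in the reference point to assembly losses, while those on unplaced contigs are ordering losses. Search the raw reads before calling any gene deleted.

**3. What should you do if the losses sit at repeat breaks?**

Retain the tRNA-bearing contigs, judge the ordered sequence against roughly 46, and buy no extra depth to lift the count.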